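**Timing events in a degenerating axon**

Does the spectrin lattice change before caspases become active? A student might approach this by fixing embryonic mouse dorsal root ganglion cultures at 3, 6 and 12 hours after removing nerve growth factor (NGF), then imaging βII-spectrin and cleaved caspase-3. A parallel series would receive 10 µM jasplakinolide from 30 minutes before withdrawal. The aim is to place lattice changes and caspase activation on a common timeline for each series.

A lattice can lose its order or cease to be detectable, and each change needs its own curve. During the first 12 hours of withdrawal in these neurons, periodicity falls while spectrin coverage holds. Periodicity would thus serve for the drug-free series alone. With 10 µM jasplakinolide, however, the repeat persists while occasional tubulin-positive stretches lose spectrin staining. A flat periodicity curve could wrongly suggest that nothing has happened to the lattice.

At every time point, prepare drug and vehicle cultures with and without NGF, and co-stain βIII-tubulin. Select unbundled distal axons from the tubulin image alone, so that gaps cannot disqualify an axon.

For coverage, binarize the widefield channels, register tubulin centerlines to the spectrin image and divide spectrin-positive length by total length. Verify that tubulin is unbroken and in focus at each gap. For periodicity, autocorrelate STORM profiles and subtract the trough near 95 nm from the peak near 190 nm. Record how empty segments are handled, since averaging them in would register absence as disorder.

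The cause of the gaps is unknown, so they should not be read as a sign of caspase activity. Plot coverage, periodicity and cleaved caspase-3 as three curves, and order the events from those.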